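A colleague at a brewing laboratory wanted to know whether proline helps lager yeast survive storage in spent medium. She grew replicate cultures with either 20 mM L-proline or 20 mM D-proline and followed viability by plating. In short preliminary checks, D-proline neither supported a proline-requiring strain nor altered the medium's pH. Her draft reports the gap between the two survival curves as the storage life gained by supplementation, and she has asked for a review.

The gap measures the advantage of L-proline over D-proline. It equals the gain from supplementation only if D-proline leaves survival unchanged, which neither preliminary check establishes. D-serine can pass both checks in laboratory yeast and still lengthen life. Its benefit is absent at 5 mM, appears by about 10 mM and stays below that of L-serine. The evidence is narrow and may not carry over to proline or lager yeast, but it shows why excluding two mechanisms is insufficient.

Repeat the storage run with unsupplemented cultures, and give both isomers at 5, 10, 20 and 30 mM. For each concentration, subtract the unsupplemented mean lifespan from that of each isomer and attach confidence intervals. The L difference answers the brewery's question, while the D difference shows whether the original baseline was sound. Include an osmolarity-matched control before attributing any shared benefit to added solute.

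Until then, the draft should describe its result as a difference between isomers at 20 mM. The full gain in storage life remains unmeasured.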